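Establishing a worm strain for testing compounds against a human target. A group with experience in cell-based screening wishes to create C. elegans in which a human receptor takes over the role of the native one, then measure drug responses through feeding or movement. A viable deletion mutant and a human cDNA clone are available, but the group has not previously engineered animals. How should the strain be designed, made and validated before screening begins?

I would use CRISPR to put the human coding sequence at the native locus, which best preserves where and when the receptor is expressed. For a first strain, outsource the injections to a company or worm lab and allow three to six months, including validation.

1. Establish the assay first. Outcross the deletion about four times and confirm a robust difference from N2 in pumping, thrashing or crawling. Check that the worm supplies a suitable ligand and any necessary G protein or partner subunits.
2. Test rescue cheaply. Sequence the cDNA, confirm its isoform, and express it in the mutant from the native promoter, typically 2 to 3 kb upstream, with the unc-54 3' UTR. Inject at about 10 to 25 ng/µl with a fluorescent marker and score three array lines, using worm cDNA as the positive control. Avoid pharyngeal markers if measuring feeding.
3. Design the permanent allele. Codon optimize, add two or three synthetic introns, and retain the native promoter. A cDNA that also keeps the native 3' UTR can be transcribed yet fail to rescue. Unless you need that UTR's regulation, a reasonable start is GFP::T2A, receptor and unc-54 3' UTR, with the selection cassette left downstream, though the best layout may vary by gene. Preserve any regulatory introns, and compare tagged and untagged versions, since tags can impair receptors.
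4. Inject Cas9, guides and repair template into N2, selecting for the cassette, or using a dpy-10 co-CRISPR marker if there is none. Keep two independent lines, sequence across the insert and junctions, outcross at least twice, and freeze them promptly.
5. Validate protein expression and rescue against N2 and the deletion, scoring synchronized animals blind on three days.
6. Run dose responses with known agonists and antagonists. Effects should depend on the human receptor, so keep the deletion as your counterscreen.
7. Pilot in 96-well plates with automated movement or food clearance measurements, keeping DMSO at or below 0.5 to 1% and checking Z' before scaling up.

Expect to need higher concentrations than in cells, often 10 to 100 µM. A bus-5 background improves permeability, and killed bacteria limit compound metabolism. If the knock-in expresses too weakly, use an integrated array. If native signalling cannot activate the receptor, screen against a response evoked by an added agonist.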